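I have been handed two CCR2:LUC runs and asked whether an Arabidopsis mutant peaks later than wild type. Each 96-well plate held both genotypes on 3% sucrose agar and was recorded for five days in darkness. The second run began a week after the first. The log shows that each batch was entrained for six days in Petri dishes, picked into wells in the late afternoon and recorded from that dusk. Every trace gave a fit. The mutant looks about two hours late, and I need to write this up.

A hasty verdict could wrongly dismiss this delay as a handling artifact. Two runs a week apart make me wonder whether a loaded plate sat waiting for the reader. When seedlings spend extra light/dark cycles in sucrose wells, their later rhythms in darkness can damp more, fail to fit more often and lag by roughly an hour for each of the first few cycles.

The log settles that question. Both batches began recording on the evening of transfer, at the same age. Neither genotype had any extra cycles in the wells, so I have nothing to correct and no reason to repeat the runs on that account.

I will do the ordinary analysis. I will fit one common window of at least three cycles by FFT nonlinear least squares, take phase from the second circadian peak and compare genotypes within each run. I will report period too, since a slower clock also peaks later. Because every seedling was fitted, the usual mean relative amplitude error represents them all.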